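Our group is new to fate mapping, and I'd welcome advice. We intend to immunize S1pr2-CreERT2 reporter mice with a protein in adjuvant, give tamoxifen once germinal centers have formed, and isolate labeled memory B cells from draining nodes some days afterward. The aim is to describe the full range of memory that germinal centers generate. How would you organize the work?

Begin by validating the label, as experience with it varies from lab to lab. It also captures activated B cells, and as many as half of labeled memory cells show little recent division and possibly have another origin.

Stain for IgM, IgD, CD80 and PD-L2 against adjuvant-only and no-tamoxifen controls. The label alone probably serves when switched or CD80⁺ PD-L2⁺ cells dominate labeled memory and labeled CD38⁺ GL7⁺ IgD⁺ cells are rare. In other cases, sequence labeled IgD⁺ memory. Keep the simple approach if substantial mutation is widespread, and assume mixed origins if many antibodies are near germline.

Resolve mixed cells by division history, because switched gates omit unswitched germinal center progeny and antigen probes can favor little-divided cells. Use mice carrying the driver, Rosa26-LSL-ZsGreen, Vav-tTA and tetO-H2B-mCherry. Start doxycycline on day 6 (2 mg intraperitoneally, then six days at 1 g/L in water with 5% sucrose). Give 12 mg tamoxifen by mouth on day 9.

On day 12 or 19, set mCherry-high on follicular cells and mCherry-low on germinal center cells. Sort low CD38⁺ GL7⁻ ZsGreen⁺ B cells as your predominantly germinal center-derived population.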